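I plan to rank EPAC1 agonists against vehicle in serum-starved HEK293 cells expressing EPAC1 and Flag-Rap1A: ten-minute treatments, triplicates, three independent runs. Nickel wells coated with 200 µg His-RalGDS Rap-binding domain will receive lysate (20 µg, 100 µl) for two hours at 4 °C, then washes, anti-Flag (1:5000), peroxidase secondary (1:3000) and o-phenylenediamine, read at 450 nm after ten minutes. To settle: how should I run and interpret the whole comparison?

Your colour reports retained Flag-Rap1A, which should mainly be the GTP-bound form. Saturation could compress the differences between good agonists, but capture is unlikely to be limiting. If Flag-Rap1A is roughly 0.1% of lysate protein, you load about 1 pmol, only partly active, against a typical well capacity of several picomoles or more. Your coating is in large excess, so wash it out thoroughly. A 5, 10, 20 and 40 µg series of strongly stimulated lysate will confirm that both capture and colour development are proportional.

Without any EPAC1 agonism, you would still see basal Rap1-GTP and nonspecific binding, which vehicle accounts for. A compound could also raise the signal through cAMP or another exchange factor, so retest hits in cells lacking added EPAC1.

I would run it as planned, using cold lysis buffer with magnesium and without chelators or strong reductants. Include blanks, vehicle and a reference agonist such as 8-pCPT-2′-O-Me-cAMP-AM on every plate. Reading at 450 nm is correct for unstopped o-phenylenediamine, whereas an acid stop requires about 490 nm. Rank by the increase over vehicle relative to the reference, which should faithfully reflect cellular Rap1 activation, and use concentration series to separate potency from efficacy.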